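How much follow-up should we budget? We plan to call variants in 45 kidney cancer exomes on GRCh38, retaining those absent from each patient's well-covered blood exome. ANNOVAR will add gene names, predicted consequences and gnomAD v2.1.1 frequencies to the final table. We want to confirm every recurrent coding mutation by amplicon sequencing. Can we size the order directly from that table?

Best answer: An older population database alongside a recurrence ranking made me pause. When a reference list decides what gets thrown away, its gaps become apparent discoveries. In tumor-only work, very common alleles missing from v2.1.1 annotations can survive as supposed recurrent mutations, which is why those analyses need current exome, genome and local resources together.

But that failure requires the database to be deciding what is inherited, and in your design the patient's blood decides. An inherited allele appears there and is excluded whether or not anyone has catalogued it. Your frequency column is only descriptive. Count the distinct sites and their carriers in the table, and order accordingly.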